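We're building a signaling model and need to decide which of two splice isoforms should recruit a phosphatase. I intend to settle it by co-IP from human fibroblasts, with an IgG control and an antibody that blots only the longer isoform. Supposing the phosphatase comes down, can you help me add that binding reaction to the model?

First repeat the pulldown in cells lacking only the longer isoform, beside wild type, with IgG for each. Blot inputs and eluates for both isoforms and the phosphatase.

Your antibody might also collect the shorter form and its partners, which IgG would miss. A blot-specific PKM2 antibody captures its sister and partners from HeLa lysate even without its target, so yours deserves checking.

Leave the reaction's isoform unassigned while phosphatase persists above IgG in the knockout. Attach it to the longer form once the knockout eliminates phosphatase recovery but retains it in the input.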